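A microbiologist who sees one band on a pulsed-field gel, both before and after nuclease treatment, naturally assumes one linear plasmid. Yet a large circular plasmid may be waiting in the well. Once the nuclease opens it, it can run to the same position, and two plasmids are recorded as one.

Likewise, a protein chemist takes a 50 kDa product for a correctly paired antibody fragment. Some heavy chains pair with themselves, however, giving a dimer of similar size that binds no antigen. In both cases, size cannot tell two things apart, and the expected one gets the credit.

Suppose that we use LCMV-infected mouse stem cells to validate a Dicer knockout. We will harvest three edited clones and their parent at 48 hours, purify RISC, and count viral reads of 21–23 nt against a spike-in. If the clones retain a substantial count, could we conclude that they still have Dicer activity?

That inference treats a length window as one substance, although any RNA that fits will contribute. The window corresponds to the gel band, and its hidden occupant is a family of viral 5′-end fragments bearing a non-templated G. These peak at 20 nt, extend into the window, and occur in cells lacking Dicer. They also survive RISC purification, much as the false dimer survives capture on heavy-chain resin. A good knockout could thus be discarded as leaky.

Unlike a band, a read carries its own sequence, so the existing data allow a second test.

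1. Align locally to host and complete viral sequences, accepting up to three soft-clipped bases and including them in length.
2. Flag reads starting at any segment terminus with an extra 5′ G, and total them separately.
3. Retain other terminal reads, since masking them would remove likely Dicer products.
4. Compare unflagged reads between parent and clones. Any 22-nt peak on both strands in the parent should vanish in a true knockout.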